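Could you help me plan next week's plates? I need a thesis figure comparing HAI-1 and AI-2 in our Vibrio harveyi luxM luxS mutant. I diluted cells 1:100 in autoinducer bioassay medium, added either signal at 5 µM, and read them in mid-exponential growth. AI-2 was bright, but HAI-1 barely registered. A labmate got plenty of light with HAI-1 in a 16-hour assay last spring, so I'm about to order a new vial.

Hold the order, because good HAI-1 can give just 0.1% of AI-2's light under your conditions. The receptors left empty continue feeding phosphate into the relay, keeping LuxR low. Your mutant also makes CAI-1, mostly near stationary phase, so your labmate may have measured two signals together.

First, confirm that the vial contains D-HAI-1, as the L-form does almost nothing.

Next, test every pairing of the two signals at 0, 0.1, 0.25, 5 and 25 µM. Pay most attention to 0.1 µM HAI-1 with the two lowest nonzero AI-2 doses. Roughly twice the light of AI-2 alone would show that your reagent works. Divide blank-corrected light by optical density to obtain R, and call it synergy if R(both) is above R(HAI-1) + R(AI-2) − R(vehicle).

Finally, check the timing yourself, since labs get differing results and CAI-1's role is inferred. Read at mid-exponential phase and at 16 hours, and try HAI-1 on a triple synthase mutant with and without CAI-1. Plot the time points separately on log axes, noting the signals probably present at each.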